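When stimulated flies sleep more and afterwards less, it is easy to conclude that they have simply had enough sleep. But the genetic driver used to stimulate their brains can also reach the nerve cord, which probably causes the later drop. A tool's advertised target may be only part of its range.

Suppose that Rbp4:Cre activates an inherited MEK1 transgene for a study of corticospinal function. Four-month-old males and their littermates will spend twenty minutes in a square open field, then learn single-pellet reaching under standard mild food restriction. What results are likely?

Here too, one driver defines the manipulation, so effects from any overlooked tissue will be ascribed to the chosen neurons.

- The fly's brain matches cortical layer V.
- Its nerve cord matches the liver, where Rbp4:Cre also recombines.
- The apparent sleep rebound matches reduced travel, which could be misread as a corticospinal defect.

Expect less active mutants with enlarged livers. Also be prepared for something that the fly cannot predict: standard restriction can make them ill or kill them.

Use only a 2–4 hour fast before one 5-minute reaching session each day, identically in controls, and monitor body condition daily. Describe the inactivity as possibly systemic, since the liver's contribution is plausible but untested. Assign it to layer V only if a manipulation confined to the brain reproduces it.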